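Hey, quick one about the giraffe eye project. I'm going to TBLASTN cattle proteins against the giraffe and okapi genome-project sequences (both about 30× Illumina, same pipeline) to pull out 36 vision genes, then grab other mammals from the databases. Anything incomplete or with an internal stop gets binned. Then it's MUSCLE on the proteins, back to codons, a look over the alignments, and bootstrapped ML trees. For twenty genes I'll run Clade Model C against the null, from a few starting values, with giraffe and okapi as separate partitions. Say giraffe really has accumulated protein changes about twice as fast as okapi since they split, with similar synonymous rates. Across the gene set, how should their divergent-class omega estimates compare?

Let's walk the sequences through and see what each step adds or removes. Sequencing and assembly can add false substitutions, and because random errors mostly change amino acids, they push omega upward. But we have similar 30× coverage and the same pipeline for both species. Roughly, we might expect one error per ten thousand bases or fewer in well-covered coding sequence, against a few real amino-acid changes per thousand bases on each branch. We would need a much higher error rate, concentrated in giraffe, to manufacture a twofold difference.

Next come the cattle queries, the filter and the aligner. TBLASTN can pick up a paralogue or misplace an exon edge, and MUSCLE will align the mistake regardless. However, cattle are equally related to both species, and our alignment checks and gene trees should expose the large errors. Binning incomplete or interrupted genes may discard a real pseudogene, which narrows our conclusion to intact genes, but it gives us no obvious reason to favour okapi among those retained.

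Then the model does some sorting of its own. Clade Model C lets omega differ between partitions in just one site class, whose proportion is shared across the tree. Each of our species supplies a single short branch, with perhaps only a handful of protein changes per gene. Some estimates will therefore hit zero or become enormous, and several starting values can fix poor optimisation without supplying more information. That is enough to reverse individual genes, but unlikely to reverse the overall tendency across twenty.

With similar synonymous rates, we should see giraffe's divergent-class omega generally higher than okapi's. Twofold is a rough guide, since the class-specific ratio need not equal the whole-gene ratio. We should compare paired estimates and medians, expect many individual tests to be nonsignificant, and remember that higher omega can reflect relaxed constraint as well as positive selection.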